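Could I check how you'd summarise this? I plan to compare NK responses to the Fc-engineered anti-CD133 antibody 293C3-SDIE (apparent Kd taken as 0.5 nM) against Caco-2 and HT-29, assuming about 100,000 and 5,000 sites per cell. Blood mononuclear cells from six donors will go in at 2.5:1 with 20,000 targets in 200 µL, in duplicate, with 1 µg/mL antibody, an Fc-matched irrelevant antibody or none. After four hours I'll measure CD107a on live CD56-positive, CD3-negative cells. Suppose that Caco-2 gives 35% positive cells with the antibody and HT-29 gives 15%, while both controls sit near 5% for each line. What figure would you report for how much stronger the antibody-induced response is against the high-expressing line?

Let's first separate what the antibody adds from what the NK cells do anyway. Both controls sit near 5%, so the induced response is 30 percentage points against Caco-2 and 10 against HT-29. Dividing 35 by 15 would give 2.3, but that leaves background degranulation in both numbers.

Before we trust the comparison, we should ask whether one antibody concentration coats both lines equally, since the high expresser might soak up enough to be left undersaturated. An IgG at 1 µg/mL is about 6.7 nM, which with a Kd of 0.5 nM gives roughly 93% occupancy. Our 20,000 Caco-2 cells carry two billion sites in total, or about 3.3 femtomoles, while 200 µL contains about 1,300 femtomoles of antibody. They can remove only about 0.25% of it. We would need on the order of a hundred times more sites for depletion to matter, so both lines are nearly saturated to the same degree.

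We should also ask whether the difference belongs entirely to antigen density. The lines may differ in other activating or inhibitory ligands, although their matching backgrounds give no sign of a large imbalance. That limits how we explain the figure without changing it. Nor should we expect twenty times the sites to give twenty times the response, because degranulation levels off.

We would report a threefold greater antibody-induced response against Caco-2, at 30 versus 10 percentage points of CD107a-positive NK cells above the Fc-matched control. We would do the subtraction within each donor and show the spread across all six.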